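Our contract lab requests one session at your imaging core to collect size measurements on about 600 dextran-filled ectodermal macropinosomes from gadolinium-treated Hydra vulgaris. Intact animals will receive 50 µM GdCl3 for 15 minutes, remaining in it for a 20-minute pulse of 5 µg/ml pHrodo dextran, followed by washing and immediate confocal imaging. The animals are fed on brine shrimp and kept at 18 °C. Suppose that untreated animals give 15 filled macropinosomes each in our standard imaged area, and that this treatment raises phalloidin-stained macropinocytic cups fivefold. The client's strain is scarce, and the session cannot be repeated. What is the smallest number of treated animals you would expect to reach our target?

Multiplying 15 by five gives 75 per animal and suggests eight animals, but I need to know whether the thing that rose is the thing being counted. Phalloidin shows actin cups present at one instant. Their number depends on how often they form and how long they last, whereas a filled macropinosome requires closure during the pulse. Five times as many cups, each lasting five times as long, would deliver no extra vesicles.

I doubt the husbandry changes much. Brine shrimp can contribute autofluorescence, but chiefly in the endoderm, which confocal sectioning separates from the ectoderm. The temperature is normal for Hydra, and dextran at 5 µg/ml is osmotically negligible. pHrodo needs acidification to brighten, so the newest vesicles may be dim, but that loss should already be included in the untreated count of 15.

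Gadolinium is harder for me to dismiss. Blocking stretch-activated channels could plausibly promote cup formation, but the ion also blocks other calcium entry routes and binds anionic phospholipids, altering membrane mechanics. Cup closure and subsequent maturation could be sensitive to those actions, and the animals remain in it throughout the only period when dextran is available. Washing afterwards cannot fill a cup that closes late. So some or all of the increase could represent slow or stalled cups, and nothing supplied shows that completed uptake rises.

My only measured yield of the right object is therefore 15 per animal, which gives 600 divided by 15, or 40. Even that is no guaranteed floor, although I have no evidence that treatment lowers uptake and cannot justify consuming more of a scarce strain on that possibility.

I would plan on 40 treated animals as the smallest defensible number, expecting about 15 filled macropinosomes each. I am fairly confident that eight would fall short, but only moderately sure of the yield at 40, because gadolinium risks slowing cup closure.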